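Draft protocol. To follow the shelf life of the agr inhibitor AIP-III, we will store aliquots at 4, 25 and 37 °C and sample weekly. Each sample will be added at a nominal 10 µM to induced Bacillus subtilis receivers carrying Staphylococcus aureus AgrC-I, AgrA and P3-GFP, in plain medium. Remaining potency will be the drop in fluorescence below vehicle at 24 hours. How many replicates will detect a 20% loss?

Comments. The replicate calculation needs an effect size, and this draft borrows its expected effect from a different organism than the one in the wells. Signalling proteins moved to a new host may respond differently to the same ligand, even in sign.

AIP-III inhibits AgrC-I in S. aureus, but alone it activates this receiver, to roughly 70% of the cognate response. Nobody has established why. Fresh peptide will therefore read above vehicle, and as it decays the signal should fall, which your score would count as improving potency. Replication cannot repair that. Basal AgrA activity can also confine the whole activation range to about twofold, so native-host effect sizes are no guide either.

Before fixing the number of wells:

1. Measure blank-corrected fluorescence per OD600 in uninduced cells, induced cells with vehicle, and induced cells with saturating AIP-I. Titrate the inducer if background is high.
2. Titrate fresh AIP-III alone and against AIP-I, without presuming that it will inhibit.
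3. To report inhibitory potency, move the comparison of fresh and stored peptide to an S. aureus group-I reporter.
4. Calculate replicates from the scatter of pilot dose–response curves in that reporter.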